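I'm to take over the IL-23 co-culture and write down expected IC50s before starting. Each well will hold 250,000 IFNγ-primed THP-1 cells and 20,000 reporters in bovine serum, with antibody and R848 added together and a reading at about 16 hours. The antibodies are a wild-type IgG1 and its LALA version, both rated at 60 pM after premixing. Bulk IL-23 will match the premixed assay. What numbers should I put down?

The amount of target is the same in both formats, but its delivery differs. In one, the inhibitor settles onto a finished pool. In the other, it must keep up for hours with a supply emerging right beside the receptors. The second is probably more demanding, and a matched average concentration says little about conditions near a secreting cell.

My first instinct was to leave LALA at 60 pM and award the wild type perhaps 6 pM, since it can sit on the producers' CD64 and catch IL-23 on the way out. But that assumes the move to co-culture costs nothing. I could have the ratio right with both numbers tenfold too low, and build a dilution series that never reaches full LALA inhibition.

I can't deduce how far anchoring compensates. It is simply a property of this system that the wild type about breaks even and the silenced antibody loses roughly tenfold. So I'll write about 60 pM for wild type and 600 pM for LALA, allowing 300 to 1,200 pM because the evidence is narrow. I'll remeasure both baselines in conditioned medium on the same reporters, run twelve threefold dilutions from 100 nM in co-culture, and record each shift from baseline beside the ratio.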